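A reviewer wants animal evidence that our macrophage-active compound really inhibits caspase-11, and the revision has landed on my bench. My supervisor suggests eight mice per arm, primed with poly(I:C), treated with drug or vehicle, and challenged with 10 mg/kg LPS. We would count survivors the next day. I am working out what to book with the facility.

The LPS dose decides whether this answers the reviewer. Primed mice can still need TLR4 to die from a moderate challenge, so rescue might only mean that our compound blocks that receptor.

My first booking is therefore a titration in wild types and both knockouts, *Tlr4*−/− and *Casp11*−/−. Each gets intraperitoneal poly(I:C) at 10 mg/kg, followed seven hours later by ultrapure O111:B4 LPS in PBS. I'll center the range on 25 mg/kg, treating that single-colony value as provisional. I'll keep the lowest level where TLR4-deficient mice dependably reach humane endpoints, then verify that caspase-11 deficiency still helps. Failing that, I must offer a different assay.

A next-day count would mistake slow deaths for rescue, so monitoring must extend past 48 hours. Eight per arm is also too few. A selective drug should at best match the caspase-11 knockouts, with roughly one survivor in four, and distinguishing that from zero with 80% power takes 25–30 per group.

Finally, I'll test drug against vehicle in *Tlr4*−/− mice too, and add binding data to address downstream targets.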